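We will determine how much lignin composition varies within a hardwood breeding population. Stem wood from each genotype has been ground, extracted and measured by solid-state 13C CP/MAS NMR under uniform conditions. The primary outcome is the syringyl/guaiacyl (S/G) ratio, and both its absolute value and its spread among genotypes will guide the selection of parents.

Ratios will come from constrained peak fitting. One representative spectrum will set the positions, widths and shapes for S (153 ppm), G (148.5 and 146.5 ppm) and overlapping signals. Only amplitudes will vary among genotypes, and the areas will give S/G = A(153) / [A(148.5) + A(146.5)].

We will avoid softwood subtraction, which would preserve approximate rankings but about halve the ratios and understate their spread, probably because softwood's own 153 ppm shoulder removes S intensity. Since evidence across laboratories is mixed, we will check high, middle and low genotypes by HSQC.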